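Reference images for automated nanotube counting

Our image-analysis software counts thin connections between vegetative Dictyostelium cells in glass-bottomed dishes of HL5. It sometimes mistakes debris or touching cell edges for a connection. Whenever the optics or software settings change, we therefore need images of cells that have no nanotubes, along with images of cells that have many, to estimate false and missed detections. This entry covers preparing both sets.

1. Make the negative reference with 50 µM cytochalasin D. Do not substitute a latrunculin, because these cells can form tubes in either A or B despite losing F-actin, possibly by using microtubules. Correct detections would then be scored as errors.
2. Make the positive reference with 10 µM latrunculin B, which gives roughly 25 times the usual number.
3. Include a vehicle dish and a dish with both drugs. Tubes are normally scarce, so their disappearance from the combination is the convincing test of suppression.
4. Equalize DMSO so that solvent cannot explain differences. With 20 mM cytochalasin and 10 mM latrunculin stocks, use 0.35% throughout.
5. Allow 20–60 minutes at 22 °C and do not rinse, since induction largely reverses within half an hour of washout.
6. Acquire live stacks at 0.2–0.5 µm spacing, as fixation breaks tubes.
7. Check about 1,000 negative-reference cells by eye, because this recipe rests on little evidence. Finding none puts the approximate 95% upper limit at 0.3 tubes per 100 cells, assuming independence.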